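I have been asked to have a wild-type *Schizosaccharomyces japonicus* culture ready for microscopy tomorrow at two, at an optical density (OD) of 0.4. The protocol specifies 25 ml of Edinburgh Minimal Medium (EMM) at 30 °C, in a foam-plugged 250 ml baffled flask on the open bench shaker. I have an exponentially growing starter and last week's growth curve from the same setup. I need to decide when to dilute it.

Is there any reason to question EMM? There would be for strictly anaerobic cultures. This yeast grows without oxygen or added sterols, and can manage about its aerobic rate in EMM at 37 °C, but labs have had mixed results with that medium and the cause is unresolved. For such a job, I would check EMM under my own conditions after an anaerobic EMM preculture, since lipids made in air can sustain the first divisions. My tested fallbacks would be yeast extract with supplements or buffered, supplemented yeast nitrogen base.

This flask, though, shakes in room air under a foam plug. The culture is aerobic, so I need no new medium or extra passage, and last week's curve applies.

I will fit its exponential portion as ln(OD) against time to get μ. Starting at 0.1, I need lag + ln(0.4/0.1)/μ. An exponential starter diluted into warm EMM should have little lag, so I will dilute two doubling times before the session and read the OD shortly before imaging.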